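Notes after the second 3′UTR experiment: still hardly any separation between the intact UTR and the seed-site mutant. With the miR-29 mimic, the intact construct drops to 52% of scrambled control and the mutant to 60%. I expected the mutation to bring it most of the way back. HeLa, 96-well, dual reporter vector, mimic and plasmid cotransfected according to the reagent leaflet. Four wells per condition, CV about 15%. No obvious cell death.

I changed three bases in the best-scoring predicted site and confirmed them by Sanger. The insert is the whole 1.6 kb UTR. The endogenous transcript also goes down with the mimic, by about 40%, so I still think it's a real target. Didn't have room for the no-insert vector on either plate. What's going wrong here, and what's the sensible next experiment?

My best bet is that much of the drop has nothing to do with the site I mutated, and without the no-insert vector I can't tell whether it involves the UTR at all. With four wells and a 15% CV, 52% and 60% aren't convincingly different.

1. The mimic may be affecting the vector or the normalizer. Leaflet doses are often high enough to cause nonspecific effects, and the scrambled control can have its own. I'll check both raw luciferase channels in the existing data, since a rising normalizer would look like repression. The fix is less mimic and a second negative control.

2. There may be other functional sites, as is common in miR-29 targets. I'll scan the whole 1.6 kb for seed matches, including 6-mers and poorly conserved sites, then mutate the candidates singly and together.

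3. The mutation may have left a usable site. Three changes normally suffice, but I should check that they fall opposite miRNA positions 2 to 7 and haven't created a new match. If either is wrong, I'll redesign it.

Next I'll run the no-insert, intact and mutant vectors, each with mimic and scrambled at 1, 3 and 10 nM, using about 20 ng of reporter per well and reading at 24 hours. Adding my original dose makes exactly 96 wells in quadruplicate. I'll calculate mimic over scrambled for each construct, divide by the no-insert value, and repeat the best dose on three separate days.

If the no-insert vector falls just as far, the drop is an assay artifact. If intact and mutant separate at lower doses, I was using too much mimic. If the no-insert vector stays flat while both UTRs fall, I'll go after additional sites.

The fallback is a fragment of about 200 bp around the site, intact and mutated, to test it in isolation. The endogenous decrease is encouraging, but it could be indirect, so I still need a mutation that relieves repression before calling this a direct target.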